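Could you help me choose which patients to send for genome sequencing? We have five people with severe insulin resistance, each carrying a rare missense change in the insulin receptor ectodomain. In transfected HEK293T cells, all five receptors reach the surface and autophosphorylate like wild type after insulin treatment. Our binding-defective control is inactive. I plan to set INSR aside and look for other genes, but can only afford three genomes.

Keep INSR under consideration until you have tried other cells. A production line such as HEK293T can make a faulty receptor look healthy in both your assays, perhaps because it folds borderline proteins well. Your control cannot expose this, since a receptor that cannot bind insulin fails everywhere.

1. Express the five variants in adipocytes or muscle cells, and in an unrelated non-production line.
2. Include wild type, empty vector, benign variants, your binding control and, if available, a mild folding mutant. A host that passes that mutant cannot clear a variant.
3. Confirm that wild type signals above the endogenous background, using DNA amounts below saturation. Keep the readout and timing identical, and measure surface receptor in each host.
4. Correct for transfection efficiency and calculate (variant − empty vector)/(wild type − empty vector). Set cutoffs from each host's controls.

Prioritise genomes from patients whose variants pass in both hosts. Failure in both indicates a damaging variant, while a split leaves the question open. Evidence for this masking is sparse, so your retest may well confirm all five results.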